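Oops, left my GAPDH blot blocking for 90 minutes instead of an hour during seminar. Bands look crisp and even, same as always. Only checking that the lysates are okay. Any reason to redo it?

No, there's no reason to redo it. Ninety minutes is well within the normal range for blocking, and crisp, even GAPDH bands are just what you wanted from this check. Go ahead and use the lysates.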